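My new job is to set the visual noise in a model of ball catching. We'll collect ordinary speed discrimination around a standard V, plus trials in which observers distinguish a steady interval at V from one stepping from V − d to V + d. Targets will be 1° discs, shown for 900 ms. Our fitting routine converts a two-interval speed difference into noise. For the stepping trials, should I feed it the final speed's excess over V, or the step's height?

The routine assumes that its input is the difference between the things being compared, yet one of my candidates describes a difference inside just one of them. Whenever I tell a model that the signal was bigger than the one people used, it can explain their errors only by adding noise.

The ordinary formula is d′ = Δ/(√2σ), for a speed difference Δ and independent Gaussian noise σ on each estimate. An observer comparing final speeds has d in place of Δ. If I enter the height, 2d, I'll recover twice the true σ. An observer comparing the two within-interval changes uses four estimates, giving d′ = 2d/(2σ), and I'd still recover 1.41 times the truth. My simulated catcher would be needlessly clumsy whenever a ball changed speed.

I'll enter final speed minus V, because that between-interval difference is what corresponds to Δ. Any Weber fraction gets V as its denominator, since the lower starting speed would inflate it. Before pooling the tasks, I'll estimate each observer's d/Δ at matched accuracy, with a confidence interval. A value near 0.71 would favour the four-estimate formula. A value near 1 wouldn't prove that people compare endings, but would let me use the routine as it stands, with d as its input.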